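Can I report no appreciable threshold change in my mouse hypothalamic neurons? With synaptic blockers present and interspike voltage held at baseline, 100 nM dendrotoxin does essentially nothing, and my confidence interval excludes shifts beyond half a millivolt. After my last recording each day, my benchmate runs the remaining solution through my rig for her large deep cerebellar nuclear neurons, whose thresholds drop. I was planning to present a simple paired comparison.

Yes, go ahead. A dendrotoxin null becomes doubtful when the stock is more than roughly four weeks old and untested, since it may weaken even in the freezer. Your benchmate's cells respond to the same solution on the same rig after yours, so it was active whatever its age. You also compared spikes at equal interspike voltage, and your interval excludes even the modest 1.5 to 4 mV fall that block can produce. Report the paired difference and interval, mention her recordings, and conclude that dendrotoxin-sensitive channels contribute little to somatic threshold under your conditions.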